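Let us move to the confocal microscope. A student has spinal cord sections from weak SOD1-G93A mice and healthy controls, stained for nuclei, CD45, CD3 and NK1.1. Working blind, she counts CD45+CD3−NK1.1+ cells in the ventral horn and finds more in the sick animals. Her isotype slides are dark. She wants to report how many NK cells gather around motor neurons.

What else could satisfy her scoring rule? Microglia and macrophages carry CD45, lack CD3 and, in this tissue, can display NK1.1. Microglia turn up its gene, Klrb1c, so her antibody may be binding exactly what it should. Dark isotype slides cannot tell her that she has counted lymphocytes of any kind.

She needs to identify each cell before scoring it. Have her stain new sections with CX3CR1 and F4/80 alongside NK1.1, outline the myeloid cells in z-stacks, and tally the positive ones separately. On adjacent sections, she should count nonmyeloid CD3−NKp46+ cells per unit area, using spleen to prove the stain works. Flow cytometry with CD49b and CD49a can then separate NK cells from their innate lymphoid relatives.

Real accumulation should persist after myeloid exclusion and show up with that independent marker. It might, because the myeloid evidence is limited and other laboratories do report infiltration. She should check her own tissue, including the meninges, remembering that NK cells with reduced NKp46 could escape her count.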